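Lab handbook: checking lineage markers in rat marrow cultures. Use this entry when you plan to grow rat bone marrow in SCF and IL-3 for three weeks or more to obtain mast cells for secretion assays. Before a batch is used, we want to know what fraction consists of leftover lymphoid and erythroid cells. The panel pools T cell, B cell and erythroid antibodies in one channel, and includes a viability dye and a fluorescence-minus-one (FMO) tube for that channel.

Add an isotype tube before judging a batch. In long-term mouse marrow cultures with IL-3, mast cells can bind antibodies nonspecifically, forming a broad, dim population that an FMO gate calls lineage-positive. Rat cells may differ, so treat this as a risk and check it as follows.

1. Stain FcεR1α in its own channel, alongside myeloid markers suitable for rat. This shows whether any dim events are mast cells. Report lineage-negative cells with and without FcεR1α separately.
2. Prepare the full stain and the FMO. The FMO shows autofluorescence and spillover, and remains the control for spillover spread. It cannot show binding by antibodies that it does not contain.
3. Prepare a third, identically treated tube. Keep the rest of the panel, but replace each pooled antibody with a control of the same isotype, fluorochrome and concentration. This tube reveals background that the FMO misses.
4. Overlay the two controls. If they agree, keep the FMO gate. Wherever the isotype stains higher, set the gate above its dim population. This step matters most, because even a clean batch could otherwise appear heavily contaminated.
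5. Confirm that known positives in fresh rat marrow clear the gate. A raised boundary can lose dim true positives, and isotypes can be more or less sticky than the real antibodies.
6. If you need less binding, try incubating the cells with heparin, since moving the gate leaves the binding in place. Heparin can suppress the artifact in mouse cultures, but its dose and effect on true staining are not established. Titrate it, comparing isotype tubes with and without it, and adopt it only if background falls and true staining survives. Otherwise, titrate the antibodies or try another fluorochrome.

Accept or reject the batch using the isotype gate when that tube stains higher, and the FMO gate when the two agree.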